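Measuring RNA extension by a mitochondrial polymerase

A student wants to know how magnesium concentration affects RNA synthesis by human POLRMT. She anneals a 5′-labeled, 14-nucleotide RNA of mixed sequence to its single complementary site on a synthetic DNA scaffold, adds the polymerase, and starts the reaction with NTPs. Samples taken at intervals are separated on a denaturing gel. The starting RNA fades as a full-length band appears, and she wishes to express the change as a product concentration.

Whether a primer needs special selection depends on how its register is set. During initiation at the human light-strand promoter, a very short primer must pair within a run of three identical bases. There, a dinucleotide slips or yields a dead end, and the seemingly anchored +2 to +4 trimer performs poorly. The 5′-phosphorylated +1 to +3 trimer is used instead.

The student's enzyme is the same, but her RNA is already annealed at a unique site through a mixed sequence. Its register is fixed and promoter initiation is bypassed, so standard primer-extension analysis applies.

For each lane, she subtracts background and divides the full-length signal by the sum of all labeled species, including unextended RNA and intermediates. Multiplying this fraction by the total RNA concentration gives the product concentration. No length correction is needed, because each labeled molecule carries one label. She then plots product against time at each magnesium concentration, sampling early enough to resolve the rise, and compares the curves. Her primer needs no redesign.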